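How many places in a picture attract our memory of a dot's position? Researchers often choose the number beforehand and fit the locations. If the number is too small, neighbouring regions merge and the fitted points land in the wrong places. Passing each person's answer to another, repeatedly, reveals the fuller map. In general, whatever a fit may adjust pays for errors in whatever it may not.

**Exercise.**

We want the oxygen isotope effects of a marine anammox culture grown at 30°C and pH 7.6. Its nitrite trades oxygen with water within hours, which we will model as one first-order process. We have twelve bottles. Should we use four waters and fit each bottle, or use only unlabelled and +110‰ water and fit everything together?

**Solution.** The form of exchange is decreed, like the number of attracting points, so the isotope effects can be displaced, like the locations. Heavy water probably magnifies any exchange that the model misses, and a joint fit would blend that error into the answer. Unlike the memory researchers, we can only expose the problem.

Choose four waters: unlabelled, +25, +55 and +110‰, in triplicate. With rapid exchange, fitted effects can drift with the label, although true ones cannot. Plot each bottle's estimates against water δ¹⁸O, including E, the combined isotope effect on new nitrate. Pool only if there is no trend, and otherwise report the drift as model uncertainty.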